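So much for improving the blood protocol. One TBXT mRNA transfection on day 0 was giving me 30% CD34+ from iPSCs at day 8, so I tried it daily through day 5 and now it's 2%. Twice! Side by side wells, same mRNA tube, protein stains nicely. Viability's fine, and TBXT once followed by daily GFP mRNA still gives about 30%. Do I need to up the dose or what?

No, go back to the single transfection. You're most likely keeping TBXT on past the point when the cells need to lose it. It normally peaks in the primitive streak stage, around days 1 to 2, then falls as cells become KDR-positive mesoderm and then CD34-positive endothelium and blood progenitors. Your staining shows that delivery works, and the GFP control and good viability argue against the repeated transfections themselves.

There are three plausible explanations, likeliest first:

1. The cells are stuck in a streak-like state. They would retain MIXL1, with little KDR or ETV2. Stopping TBXT earlier should fix this, and checking a spare well on days 10 to 12 will show whether they are merely delayed.
2. They have taken another fate. Prolonged TBXT can favour posterior, paraxial or notochord-like programmes, depending on the medium. Look for CDX2, TBX6 and MSGN1, or NOTO and FOXA2. The fix is again a short pulse, but waiting longer is unlikely to rescue them.
3. The total dose is too high. Six transfections deliver much more TBXT, and its level also influences mesoderm fate. In that case, lower doses should restore some yield even with repeated delivery.

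I'd run one plate with TBXT on day 0 only, days 0 to 1, days 0 to 2 and days 0 to 5, using GFP mRNA on the remaining days. Add a daily condition at one sixth of the dose to help separate duration from total amount. Collect RNA on days 2, 4 and 6, check KDR by flow around day 4, and measure CD34 on day 8. Yield falling as the pulse lengthens, even at the low dose, would point to timing.

To beat 30%, keep the single pulse and titrate it from half to double, then tune BMP4 and VEGF. You could also try one ETV2 mRNA transfection around day 2 or 3, although it favours endothelium. Include CD43 and CD144 in your panel, because more CD34 doesn't necessarily mean more blood.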